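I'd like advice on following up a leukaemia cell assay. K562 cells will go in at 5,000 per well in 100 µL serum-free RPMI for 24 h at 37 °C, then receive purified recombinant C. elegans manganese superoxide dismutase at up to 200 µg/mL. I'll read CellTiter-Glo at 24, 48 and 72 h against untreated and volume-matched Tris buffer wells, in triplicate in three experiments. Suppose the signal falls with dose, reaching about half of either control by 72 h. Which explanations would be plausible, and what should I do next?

The obvious reading is that your preparation reduces K562 growth or survival in a dose-dependent way. CellTiter-Glo measures ATP, so half the signal could mean slower division, cell death or less ATP per cell.

One plausible mechanism is catalytic. The enzyme converts superoxide to hydrogen peroxide and could shift extracellular redox conditions, to which serum-starved cells may be sensitive. Alternatively, the protein could act independently of catalysis, or the activity could come from something accompanying it, such as free manganese or a purification residue.

Could adding this much protein simply stress the cells osmotically? With subunits of roughly 24 kDa, 200 µg/mL is about 8 µM, or less when counted as tetramers. That contributes roughly 0.01 mOsm/L at most to medium of about 280 mOsm/L, which is far too little to matter. Ordinary medium with 10% serum contains around twenty times as much protein. Any contribution from the storage buffer is covered by your volume-matched Tris wells, and the signal falls against those too.

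I would next count viable cells and stain with annexin V and propidium iodide at 48 and 72 hours, adding EdU labelling if numbers fall without much death. Then confirm the enzyme's activity and compare it with a catalytically inactive mutant purified in the same way. Loss of the effect with the mutant would implicate catalysis, and rescue by added catalase would implicate peroxide. If the mutant works equally well, compare the protein with its ultrafiltrate and a mock purification to separate a noncatalytic action from an accompanying substance.

The straightforward reading holds, and osmotic stress needs no further control. You would have a real inhibitory effect of the preparation under serum-free conditions, and the next job is to establish whether the cells die or stop dividing, and whether dismutase activity is required.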